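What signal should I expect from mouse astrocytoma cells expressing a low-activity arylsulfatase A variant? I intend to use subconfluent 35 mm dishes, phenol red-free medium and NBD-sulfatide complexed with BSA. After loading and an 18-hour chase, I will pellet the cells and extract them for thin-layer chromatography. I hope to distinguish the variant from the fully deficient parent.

Keeping a pellet assumes that what you want comes down in it. If the target preferentially goes elsewhere, even perfect extraction recovers only a remnant. People isolating uptake compartments from infected leaves face this when they keep just the fastest pellet: most recoverable pathogen cargo is in an earlier one, probably because it sits in larger compartments.

Your overlooked fraction is the liquid above the cells. Fluorescent sulfatide products mostly move into it, so expect a pellet dominated by substrate. Your variant could look completely inactive despite having residual activity.

Measure turnover in the chase medium. Run it through conditioned C18, wash with 4 mM HCl, elute in 1:1 chloroform/methanol, and dry it for your plate. The parent should release almost no product, giving you a low baseline.

With so little enzyme, improve the loading as well. BSA delivers only a quarter to a third as much as FuGENE HD in the deficient line, probably because that cationic reagent packages anionic sulfatide like DNA. Dissolve 5 nmol in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and give that to each dish for 6 hours before washing and chasing.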